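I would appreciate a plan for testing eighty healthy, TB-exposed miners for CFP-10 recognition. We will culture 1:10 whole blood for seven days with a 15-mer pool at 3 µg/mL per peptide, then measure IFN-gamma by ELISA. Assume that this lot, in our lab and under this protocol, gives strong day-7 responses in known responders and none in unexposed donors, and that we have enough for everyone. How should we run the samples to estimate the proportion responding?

Run them with the pool, as you propose. Week-long diluted blood is the setting in which CFP-10 and ESAT-6 peptides often give little or no IFN-gamma despite working overnight, and recombinant protein at 5 µg/mL is normally the better first choice. However, the outcome differs from one lab to another, which is why each should check its pool at day 7 in known responders and unexposed donors.

The performance you describe meets that check, with the same lot and protocol that the miners' samples will see. Whatever weakens peptide responses elsewhere, you have no need to change antigens.

Keep the dilution, dose and harvest day fixed. Give every miner an unstimulated well, a pool well and a mitogen well, and include a known responder periodically as routine quality control. Subtract background, apply a threshold set in advance from your unexposed donors, and report the positive fraction of valid samples with a confidence interval. Reserve the lot now and use it for all eighty.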